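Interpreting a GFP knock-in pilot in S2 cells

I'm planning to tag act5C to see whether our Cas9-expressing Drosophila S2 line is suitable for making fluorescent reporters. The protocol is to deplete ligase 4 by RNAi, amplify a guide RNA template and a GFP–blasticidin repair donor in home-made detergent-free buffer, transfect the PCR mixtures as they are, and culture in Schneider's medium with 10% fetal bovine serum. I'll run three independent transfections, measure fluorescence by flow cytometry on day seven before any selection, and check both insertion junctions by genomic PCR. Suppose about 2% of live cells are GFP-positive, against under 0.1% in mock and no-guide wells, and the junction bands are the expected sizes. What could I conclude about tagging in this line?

You could conclude that your line supports Cas9-directed tagging at act5C, at about 2% of live cells before selection, and is suitable for going on to make reporters.

That frequency is at least twenty times background. The no-guide control shows that the donor alone, whether free or randomly integrated, accounts for very little of the fluorescence, and the two junction bands show that insertion occurred at the intended site in the expected orientation.

You might wonder whether the salts, primers, nucleotides and polymerase in the unpurified mixtures hampered transfection. They are heavily diluted in the culture, and your buffer omits detergent, the ingredient most likely to disturb lipid complexes or membranes. Any remaining interference would lower the yield and could not create guide-dependent fluorescence with correct junctions, so the conclusion stands without a cleanup step.

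Two percent is about 20,000 tagged cells per million, which is ample for blasticidin selection, followed by cloning if you need a uniform line. Expect efficiency and brightness to vary at other genes, since act5C is very highly expressed.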